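Luciferase fused to the clock protein PER2 is meant to report daily rhythms in mouse brain slices without disturbing them. Untreated rhythms look normal, yet adding PER2's partner, CRY1, lengthens the cycle less than in slices with native PER2. The fusion possibly alters their interaction, although the mouse lines may differ otherwise.

A reporter built into a working molecule can change how that molecule meets its partners.

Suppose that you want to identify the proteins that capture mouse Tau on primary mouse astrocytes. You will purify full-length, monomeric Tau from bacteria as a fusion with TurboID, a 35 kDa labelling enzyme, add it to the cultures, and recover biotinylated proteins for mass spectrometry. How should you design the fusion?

Here too the reporter rides on a molecule that must touch something, and its bulk could hinder the contact. TurboID corresponds to luciferase, Tau to PER2, and the receptor to CRY1. Weakened binding would leave real receptors off your list.

Which end to avoid has to be learned for each ligand. On Tau's N-terminus, the similarly bulky enzyme APEX2 can abolish binding to neuroblastoma cells despite intact heparin-binding repeats, probably by masking another binding region. For TurboID and astrocytes this is a suspicion, so test it.

1. Make C-terminal TurboID the default, but also purify the N-terminal fusion and free enzyme.
2. Titrate all three at matched molarity around 200 nM on a convenient cell line, for 30 minutes at 4 °C without serum.
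3. Wash cold, immunoblot beside the inputs, and subtract the free enzyme signal.
4. Take forward the fusion whose net binding rises with dose. If neither does, test untagged Tau.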